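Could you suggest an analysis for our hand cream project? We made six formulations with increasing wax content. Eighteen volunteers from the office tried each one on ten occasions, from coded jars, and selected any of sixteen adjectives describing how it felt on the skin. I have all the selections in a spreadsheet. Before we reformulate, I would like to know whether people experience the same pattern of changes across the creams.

Base the comparison on distances between creams. Untrained users may record the same change as "richer" or "greasier" by choosing different adjectives, so matching adjectives across people can hide real agreement. Baseline correction cannot move a change from one adjective to another.

First, calculate how often each volunteer chose each adjective for each cream, as a proportion. Next, within each volunteer, take the Euclidean distance between every two creams, which is the square root of the summed squared differences in proportions. Finally, correlate those 15 distances between every two volunteers and average the correlations.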